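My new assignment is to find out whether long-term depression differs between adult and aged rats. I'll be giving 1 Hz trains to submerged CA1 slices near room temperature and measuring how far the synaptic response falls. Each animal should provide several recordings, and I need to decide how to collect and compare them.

These recordings come from slices that have waited different lengths of time, and depression takes hours to emerge. It's absent at 1–3 hours. Aged slices show about half the adult amount or less at 3–5 hours, then largely catch up by 5–7. Pooling the day would hide that early deficit, and one window would tell only part of the story. I'll log dissection as time zero, note each train's start, and match those times across ages. I'll record both groups at 3–5 and 5–7 hours and report each window separately.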